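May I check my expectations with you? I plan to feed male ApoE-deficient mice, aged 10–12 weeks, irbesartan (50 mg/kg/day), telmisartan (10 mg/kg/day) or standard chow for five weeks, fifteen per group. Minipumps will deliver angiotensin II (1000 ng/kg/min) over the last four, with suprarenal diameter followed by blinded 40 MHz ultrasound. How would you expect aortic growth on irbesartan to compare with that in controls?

I'd start with the controls. In male ApoE-deficient mice, angiotensin II at 1000 ng/kg/min reliably enlarges the suprarenal aorta over four weeks. As a rough guide, I'd expect a diameter near 1 mm to reach an average of 1.5 mm or more, with wide scatter. Some mice will develop large dissecting aneurysms, some will change little, and a few may die of rupture, often early.

That injury depends on the AT1 receptor, which irbesartan blocks. A dose of 50 mg/kg/day is substantial for a mouse, and the week of pretreatment means blockade will be established before the pumps start. The pressure rise, vascular inflammation and matrix breakdown should all be strongly reduced.

Could the protection simply reflect blocking the very agent you infuse? It could, and that is probably most of the mechanism. It would matter if you wanted to claim that irbesartan protects against aneurysms of other origins, or slows established human disease. But you are asking how treated and untreated mice compare in this model, and here direct antagonism is the reason to expect a large, real difference. It gives me no cause to change the prediction.

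Fifteen per group should be enough for an effect that large, and blinded 40 MHz ultrasound readily resolves differences of several tenths of a millimetre. Compare each animal's change from baseline, and report ruptures alongside diameters, since those deaths remove some of the worst-affected controls.

I'd expect much less aortic growth on irbesartan than on standard chow, with diameters staying close to baseline, perhaps rising by roughly 0.1 to 0.2 mm at most, and few or no aneurysms or ruptures. Telmisartan should also protect strongly.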